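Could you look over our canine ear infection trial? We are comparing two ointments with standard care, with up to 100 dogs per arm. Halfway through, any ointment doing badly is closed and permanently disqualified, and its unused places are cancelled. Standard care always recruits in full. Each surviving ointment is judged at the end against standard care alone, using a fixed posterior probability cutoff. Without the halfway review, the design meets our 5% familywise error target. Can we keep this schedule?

Yes, keep it. A later first look is needed when dropping pushes false positives above target, as expected-loss rules can, probably by freezing a lucky arm that remains selectable or an unlucky control. Your closed ointments cannot win, your control finishes, and the survivors face exactly the same comparison. Any false positive would therefore also have occurred without the review, so your error bound holds. Run the usual simulation of the protocol as written, paying attention to power, since a useful ointment could be discarded by bad luck.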